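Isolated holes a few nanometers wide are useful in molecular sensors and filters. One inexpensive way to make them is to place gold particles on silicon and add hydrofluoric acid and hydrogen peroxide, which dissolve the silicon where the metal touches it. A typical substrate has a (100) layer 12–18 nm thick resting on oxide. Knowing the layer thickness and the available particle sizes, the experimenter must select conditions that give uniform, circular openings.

Peroxide concentration should be settled first. The bulk guideline, [HF]/([HF] + [H2O2]) > 0.7, is insufficient for these layers. Near 0.15 M peroxide, large particles migrate laterally and leave slits whose width stays below 10 nm but whose length can reach micrometers. The likely explanation is that surplus oxidant sustains etching after the oxide has closed the downward route.

Roundness requires about 16–20 mM peroxide with the acid still concentrated. A fresh 160:320:1 mixture by volume of water, 49% HF and 30% peroxide is suitable. A 10–20 µL drop is applied for about 60 seconds, with backside oxide protected. Full HF precautions are mandatory, as slight skin exposure can kill. Particles larger than 1.1 times the layer thickness then detach, leaving 4–5 nm pores.

These conditions are only qualitatively established, at a single HF strength, and need verification on a test chip. Wide SEM views should be free of slits, and differential interference contrast should reveal circular oxide undercuts. Where slits persist, the peroxide is halved without altering the HF.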